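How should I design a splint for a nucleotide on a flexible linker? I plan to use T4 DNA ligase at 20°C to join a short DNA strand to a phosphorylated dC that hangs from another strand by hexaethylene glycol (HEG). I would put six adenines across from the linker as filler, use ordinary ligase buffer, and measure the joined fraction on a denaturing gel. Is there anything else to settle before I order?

Best answer: Change the filler to two unpaired thymidines. Those bases strongly affect yield even though they pair with nothing. Opposite HEG, six adenines give roughly 10 to 40 times less product than six thymidines, depending on incubation time. The likely reason is that a long adenine run stays stacked and holds the junction beyond the tether's reach, while thymidines loop out. Don't simply delete the filler, because that leaves little product at six hours.

Change the buffer too. The usual 1 mM ATP lowers yield and leaves adenylated intermediate, so use no more than 33 µM. Mix 3.3 µM phosphorylated substrate with 1.25 equivalents each of splint and acceptor strand, and add 4 µM ligase.

Set up a second reaction with a splint that mismatches the tethered dC, to see whether joining depends on correct pairing. On the gel, quantify substrate, product and the adenylate about one nucleotide above substrate.

Order the two-thymidine splint and incubate for six hours, expecting about 90% ligation.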